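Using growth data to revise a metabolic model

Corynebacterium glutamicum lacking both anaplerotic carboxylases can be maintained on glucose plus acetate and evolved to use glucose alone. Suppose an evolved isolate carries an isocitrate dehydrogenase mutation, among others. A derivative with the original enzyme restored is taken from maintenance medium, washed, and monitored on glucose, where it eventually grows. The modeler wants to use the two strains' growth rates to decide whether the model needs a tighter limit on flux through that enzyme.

The usual approach is to fit both curves and adjust the model to match, but this assumes that the cells that grew had the intended genotype. Maintenance medium containing glucose can reward new mutations that recreate the evolved function. Their carriers accumulate before measurement begins, remain after washing, and lend their growth rate to the wrong strain. The modeler may then discard a constraint that is essential.

Obtain the rates from cells raised without glucose. Keep the acetate and supply the sugar side of the block another way, with ribose or gluconate as candidates. Neither is guaranteed, since either might favor the same bypass. Try them in parallel, and select a medium in which both strains grow, the parent retains its phenotype, and later escape is rarest.

Raise roughly eight single-colony cultures per strain in that medium, wash them, and track each on glucose for five days or longer, with acetate-supplemented controls. When a derivative grows, sequence the entire restored gene, then the genome if necessary.

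Fit only consistent growth from genetically unchanged cultures. If the derivative is viable but stays flat, enter it as nongrowing and require the model to explain that.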